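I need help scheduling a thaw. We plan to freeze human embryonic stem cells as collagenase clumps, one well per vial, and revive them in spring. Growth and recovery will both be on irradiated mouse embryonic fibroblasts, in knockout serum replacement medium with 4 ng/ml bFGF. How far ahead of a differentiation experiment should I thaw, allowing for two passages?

Your timetable relies on a customary recovery method, and such methods are dependable only in conditions that suit them. In another system they can leave too few colonies to expand on time. Cells kept on human mesenchymal feeders without added bFGF return more colonies when frozen as Accutase single cells than as collagenase clumps, and bFGF actually hinders their recovery.

Your feeders, however, come from mice. That is the setting in which clump freezing is long established and bFGF is needed to prevent differentiation, so ordinary scheduling applies.

Allow about four to five weeks, with up to two for colonies to establish and roughly one for each passage. Plate feeders the day before, thaw the clumps gently, and feed daily with your usual 4 ng/ml bFGF.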